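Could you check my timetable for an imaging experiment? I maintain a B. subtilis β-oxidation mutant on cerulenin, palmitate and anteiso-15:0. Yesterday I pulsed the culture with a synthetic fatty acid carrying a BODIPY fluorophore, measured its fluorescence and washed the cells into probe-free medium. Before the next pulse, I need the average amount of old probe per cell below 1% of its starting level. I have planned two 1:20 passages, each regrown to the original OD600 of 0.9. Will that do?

Yes, two passages are enough, and you can plan them by ordinary dilution.

That arithmetic becomes unreliable when the goal is to remove the cells' native fatty acids. Cells may go on making those at a low rate despite cerulenin, so such work calls for extra passages and GC/MS at each one. Your target, however, is a synthetic dye that Bacillus cannot make. Once you have washed away the free probe, growth simply divides a fixed stock among more cells, however well the inhibitor works.

Resuspend the washed cells at OD600 0.9, dilute them 1:20 into your usual probe-free medium, and let them return to 0.9. The average cell will then hold at most about 5% of its original probe. Repeat this once, and the figure becomes 1/20 × 1/20, or 0.25%. Any probe lost to the medium or degraded only lowers it further.

You have a fourfold margin below your limit, so go ahead with the next pulse at the end of the second passage.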